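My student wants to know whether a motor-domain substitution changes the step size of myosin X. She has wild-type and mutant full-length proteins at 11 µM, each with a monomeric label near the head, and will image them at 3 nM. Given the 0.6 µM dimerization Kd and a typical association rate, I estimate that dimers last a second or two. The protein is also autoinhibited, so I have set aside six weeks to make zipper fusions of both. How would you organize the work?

Put both native proteins on the microscope before ordering any DNA. Freshly diluted wild-type myosin X can give ample runs without a zipper or cargo.

Your lifetime depends on an assumed association rate, which could be far off for this coiled-coil. Roughly 85% of chains are paired in those stocks, and many may still be paired when imaging begins, although equilibrium at 3 nM would leave about 1%. Only some need to escape autoinhibition.

Have her mount an actin chamber first, then dilute from 11 µM and introduce the sample without delay. Every chamber gets its own dilution. She should confirm movement in 1 mM ATP at 5–10 frames per second, then use about 2 µM ATP to resolve steps.

The true lifetime is unknown, so for each protein she should plot runs per actin length per minute against time after mixing, using unbleached areas, and compare with a deliberately aged dilution. Make fusions only if prompt loading gives too few events, because altered geometry could change the very steps she wants to compare.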